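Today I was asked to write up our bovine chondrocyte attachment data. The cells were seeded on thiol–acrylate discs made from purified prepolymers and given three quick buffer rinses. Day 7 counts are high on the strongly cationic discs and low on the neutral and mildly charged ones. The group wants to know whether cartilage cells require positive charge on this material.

Rinsed gels can suppress colonization despite purified ingredients, probably through leachable residues, and strong charge can conceal that. These counts therefore cannot establish a requirement. I will dialyze cured discs of each formulation against excess water for several days, changing it daily, then seed them beside rinsed discs, with ethanol disinfection matched. If the cationic-to-neutral density ratio sinks toward one because the neutral discs recover, charge is not required. I do not know that chondrocytes will respond this way, so until I check, my conclusion covers only the gels as prepared.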